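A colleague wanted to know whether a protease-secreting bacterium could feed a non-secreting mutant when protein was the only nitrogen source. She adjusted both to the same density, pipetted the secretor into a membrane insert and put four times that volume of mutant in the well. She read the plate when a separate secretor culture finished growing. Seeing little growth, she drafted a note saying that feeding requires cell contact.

That conclusion would blame the membrane for something the inoculum could explain. Multiply density by volume for each strain, then divide mutant cells by all cells. Her plate began at 4/(4 + 1), or 80% mutants. In Bacillus on protein, such a majority can prevent measurable growth on both sides, probably by taking the nutrients that secretors need to multiply. Sharing across the membrane could thus be the very reason the plate failed.

She should first reverse the placement, giving 20% mutants. Growth of both strains would show that contact is unnecessary. Because reversal also changes position, she should then hold the layout constant while varying the ratio and protein concentration. This check matters because laboratories working on different organisms disagree, and some mixtures eventually match or outgrow pure secretors.

Her endpoint also needs changing. Each mixture must reach its own plateau before slow growth can be distinguished from lost yield. Finally, secretors facing cell-free medium would control for dilution, and the same pairings on glutamate would confirm that both strains can grow.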